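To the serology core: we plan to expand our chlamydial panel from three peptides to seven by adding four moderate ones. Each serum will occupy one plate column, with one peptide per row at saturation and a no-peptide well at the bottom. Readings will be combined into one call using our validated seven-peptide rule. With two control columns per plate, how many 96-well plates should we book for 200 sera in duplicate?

Before counting, we considered whether your additions take anything from the original members, since dividing a fixed resource weakens each user. Peptides coated in one well typically read below the serum's best peptide alone despite surplus antigen, probably because unlike neighbours prevent antibodies from using both arms. Moderate peptides can lose many positives. Reports vary by lab, so for such pools we ask users to book a comparison with separate wells.

That effect requires different peptides on a common surface. Yours sit in different rows and meet only in the spreadsheet, so no comparison plates are needed. Coat each at its full usual concentration and apply your existing rule. Ten sera fit on a plate, so book 40 plates for the duplicates.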